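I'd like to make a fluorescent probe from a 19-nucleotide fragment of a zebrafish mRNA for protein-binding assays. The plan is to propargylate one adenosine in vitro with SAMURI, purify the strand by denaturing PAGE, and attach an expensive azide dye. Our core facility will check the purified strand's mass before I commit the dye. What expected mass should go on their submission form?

Best answer: Write down the unmodified mass plus 28 Da for the purified strand. Propargyl arithmetic gives +38 Da, but short RNAs modified at adenosine N3 by SAMURI come out of gel purification 10 Da lighter than that, and they still click. A facility checking only for +38 Da could fail a usable probe.

This behaviour is known in a set of short, related RNAs, so expect it in your zebrafish fragment and verify it. Have a crude aliquot measured directly after the one-hour reaction, beside unmodified RNA. That aliquot should read +38 Da. Ask the facility to report +38, +28 and any +56 Da signal in anything that waits in a queue. Ring opening by water followed by formyl loss probably accounts for the change, though it remains unclear whether purification promotes it or simply takes long enough.

Before spending dye, click a little purified RNA with biotin azide and run it next to the same product left unclicked. If the band shifts, go ahead with the fluorophore.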